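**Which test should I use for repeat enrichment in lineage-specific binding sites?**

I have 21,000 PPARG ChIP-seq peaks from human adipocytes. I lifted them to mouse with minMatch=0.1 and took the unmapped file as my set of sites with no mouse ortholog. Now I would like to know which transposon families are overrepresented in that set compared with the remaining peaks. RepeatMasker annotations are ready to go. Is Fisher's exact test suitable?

Fisher's test is reasonable, but rebuild your groups first. Your unmapped file probably includes many peaks with mouse orthologs that those chains missed. Even permissive liftOver cannot see them, and they could dilute or distort the enrichment. They might make up half the file, although that figure is poorly established and you should measure it.

Query all 21,000 peaks against an independently built multispecies alignment, such as mammalian EPO from Ensembl, after matching assemblies. Its different anchoring and filtering recover different regions, even at a similar overall mapping rate. Count a hit whenever at least one peak base pairs with a mouse base.

Your foreground is the peaks that **both** sources fail to place. Everything placed by either becomes background. Cross-tabulate the sources, confirm that shared hits agree, and examine flanking genes for some rescued peaks, especially since repeats can misalign.

Then test each family's presence against group membership, correct for multiple testing, and repeat with a stricter aligned-base requirement. Describe the foreground as "not alignable by either method."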